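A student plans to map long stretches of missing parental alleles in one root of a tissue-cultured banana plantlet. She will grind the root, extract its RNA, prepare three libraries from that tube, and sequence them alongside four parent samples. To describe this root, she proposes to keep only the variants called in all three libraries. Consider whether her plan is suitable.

**Question 1. When does insisting on shared calls hide a real large loss?**

It does so when the replicates contain genetically different material. Plantlets of a cultured banana line can carry different losses, and organs of a chimeric plant can differ too. One sample that still has the alleles then removes the event from the shared list, however common it is in the line.

**Question 2. Could her three libraries differ in that way?**

No. All three come from one tube of RNA, so they represent the same cells in the same proportions. Even if the root contains several cell lineages, extraction has blended them. Any disagreement arises from library preparation, read sampling or sequencing error, which is what her filter is meant to remove.

**Question 3. How should she proceed?**

Her plan suits her question about this root. She could equally pool the reads, which gives more depth at weakly expressed genes. She should go ahead with the calls common to the three libraries, compare them with sites heterozygous in every parent sample, and plot the newly homozygous sites along the chromosomes.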